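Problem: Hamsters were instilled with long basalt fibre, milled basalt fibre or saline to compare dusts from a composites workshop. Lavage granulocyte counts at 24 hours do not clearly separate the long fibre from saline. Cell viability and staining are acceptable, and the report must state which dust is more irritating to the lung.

Action: Withhold the ranking until you have seen tissue. Long mineral fibres may trap cells in congested lung, lowering counts enough to invert the order. Dose additional hamsters identically in every group, fix their lungs unlavaged at 24 hours, and score all lobes blind for infiltrates, early granulomas and interstitial thickening. Rank where scores and counts agree. Severe lesions with low counts mean a tie or an unresolved position, while a mild verdict requires both to be low. The effect is poorly characterised, so let the slides show whether it applies here.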